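## When a good CPMG fit gives the wrong Kd

When you measure weak peptide binding by CPMG relaxation dispersion, it is usual to give the free and bound protein the same R2, since a short peptide adds little mass. You would expect a good fit to reproduce the titration Kd. Yet for IxI/V peptides binding the HSP27 α-crystallin domain, the equal-R2 fit overestimates Kd about tenfold, while its shift differences (|Δω|) agree with the titration. Correct shifts therefore do not validate the affinity.

This holds for 15N CPMG on the disulfide-linked dimer at 25°C and pH 7, with protein in large excess and Kd around 0.1 to 1 mM. The evidence covers one domain, so generality isn't established.

In this complex, binding-groove peaks stay weak near saturation, and lineshape fits return a very large bound-state R2. Warming toward roughly 50°C begins to restore the peaks. The likely reason for the Kd gap is that the peptide exchanges between bound conformations, raising bound R2 so that the fit underestimates the bound population (pB). With protein in large excess and about ten times Kd, a twofold shortfall in pB is enough to inflate Kd about tenfold.

## Anchoring the fit to a titration

Start with an HSQC titration to about 95% saturation, and treat peaks that stay weak as a warning against equal R2. Check that a lineshape fit including free-bound exchange still needs a large bound R2. Compare the titration and CPMG Kd values even if the peaks look sharp.

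When weak peaks accompany a Kd mismatch, fix pB from the titration Kd and your sample concentrations, and float the bound R2. This accommodates both datasets, fits about equally well and barely changes |Δω|. You give up an independent Kd, and a gain in rate accuracy isn't established.

When comparing related peptides, rely on relative conclusions that survive each analysis. For wild-type and P182L IxI/V peptides, CPMG and titration give similar ΔΔG values, and the on rate differs more than the off rate whichever fit you use.

## Choosing which model to keep

Having less available peptide than you calculated would also lower pB, and fixing pB would push that error into bound R2. Verify your concentrations, then refit with pB free and bound R2 fixed from the near-saturation lineshapes. This refit's reliability isn't established, because CPMG pulses can refocus some exchange broadening.

Equal R2 remains appropriate when both states relax alike and the Kd values already agree. If the refit moves Kd to the titration value, use the unequal-R2 model. If the gap remains, examine the active peptide concentration and the binding model before reporting rates from a fixed pB.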